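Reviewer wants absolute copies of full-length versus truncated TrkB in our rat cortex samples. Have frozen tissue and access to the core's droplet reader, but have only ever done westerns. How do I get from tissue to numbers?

Use duplex RT-ddPCR, which counts mRNA (if the reviewer means protein, you need westerns with recombinant standards).

Homogenise 20 to 30 mg of still-frozen cortex in QIAzol, purify with an RNeasy Lipid Tissue kit plus DNase, and quantify by Qubit. Order two rat Ntrk2 probe assays: FAM for the kinase domain and HEX for the unique TrkB.T1 terminal exon.

Ask the core to run these with a one-step RT-ddPCR kit, which takes RNA directly. Pilot 0.1, 1 and 10 ng with no-RT and water controls, then run every animal in duplicate at an input leaving plenty of negative droplets.

Multiply copies per microlitre by reaction volume and divide by nanograms loaded. Report copies per nanogram and the isoform ratio, noting that counts depend on reverse transcription efficiency.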